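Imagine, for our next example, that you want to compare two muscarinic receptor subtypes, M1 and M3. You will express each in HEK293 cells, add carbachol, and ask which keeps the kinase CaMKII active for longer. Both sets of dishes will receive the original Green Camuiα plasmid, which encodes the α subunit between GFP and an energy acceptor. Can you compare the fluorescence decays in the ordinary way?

You can. Extra care is needed when a sensor that relies on subunit contacts is rebuilt around another isoform. The β version of this one, for instance, produces a large proportion of undersized species in cleared HEK293 lysate, so it calls for sizing and a cleavage check.

But look at what we are swapping today. Only the receptor changes. Every dish contains the same unmodified α sensor, which assembles normally in HEK293 lysate and needs no fresh sizing. Record the responses, fit the decays and compare your two receptors.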